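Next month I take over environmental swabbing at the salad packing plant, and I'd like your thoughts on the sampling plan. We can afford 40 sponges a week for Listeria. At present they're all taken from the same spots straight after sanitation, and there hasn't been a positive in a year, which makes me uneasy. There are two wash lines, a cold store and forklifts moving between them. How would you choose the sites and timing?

I'd move most swabbing to at least three hours into production, when equipment has shaken Listeria out of its niches. Your unease is justified, since freshly sanitised surfaces can hide a problem.

Start with ten sponges per wash line, eight in the cold store, six on forklift wheels and routes, and six after cleaning but before sanitiser. Keep a third of sites fixed and rotate the rest, including days and shifts. Favour drains, hollow rollers, spinner frames, cracked floors and chiller drip trays. Use neutralising sponges, scrub about 30 by 30 cm, and test for Listeria species.

Agree on product holds before sampling food contact surfaces. After a positive, swab outwards, strip and clean, then require three consecutive negatives. Warn management that positives mean the plan is working.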